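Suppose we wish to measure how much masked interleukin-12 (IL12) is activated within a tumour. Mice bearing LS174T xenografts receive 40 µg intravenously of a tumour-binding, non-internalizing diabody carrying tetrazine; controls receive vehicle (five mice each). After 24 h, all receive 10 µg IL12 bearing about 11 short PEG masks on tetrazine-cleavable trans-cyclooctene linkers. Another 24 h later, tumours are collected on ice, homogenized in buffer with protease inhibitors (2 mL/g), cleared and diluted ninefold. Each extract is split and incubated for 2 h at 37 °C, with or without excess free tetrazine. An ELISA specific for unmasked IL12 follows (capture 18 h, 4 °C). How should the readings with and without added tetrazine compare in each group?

The halves of each extract share a matrix, so most ELISA interference cancels. However, only the diabody tumours bring their own tetrazine into the tube, where it could keep unmasking IL12. The vehicle group cannot reveal this.

How much could that contribute? Homogenization and dilution lower the concentration about 27-fold, and clearing should remove some membrane-bound diabody. Two hours at that dilution gives roughly 0.3% of the tetrazine exposure available over 24 hours in the tumour. The cold capture and brief handling before dilution might bring this to a few percent. With several masks to remove, that should matter little unless tetrazine reacts very fast with a substantial IL12 pool that it could not reach in vivo. Adding a trans-cyclooctene scavenger at homogenization to a separate tumour piece would check this.

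The tetrazine-treated reading is also an imperfect total. Isomerized linkers and non-releasing adducts resist cleavage, while IL12 unmasked in vivo may be consumed or cleared differently. Totals therefore need not match between groups, although this should not reverse the pattern within either.

I expect vehicle extracts to read near background without tetrazine and much higher with it. Diabody extracts should already read well above vehicle without tetrazine, then show a smaller fold increase with it, approaching none if activation was nearly complete. Report each tumour's ratio of untreated to tetrazine-treated signal as the unmasked fraction of recoverable IL12 at 24 hours, rather than the fraction of the dose ever activated.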